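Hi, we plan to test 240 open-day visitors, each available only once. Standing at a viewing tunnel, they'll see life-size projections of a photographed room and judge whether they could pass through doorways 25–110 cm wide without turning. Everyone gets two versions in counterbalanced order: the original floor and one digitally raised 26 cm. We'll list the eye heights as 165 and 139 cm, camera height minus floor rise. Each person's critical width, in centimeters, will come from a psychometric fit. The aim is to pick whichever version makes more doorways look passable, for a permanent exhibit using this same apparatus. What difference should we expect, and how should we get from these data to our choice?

Observers judge doorway width partly against eye height, which the scene specifies as the distance from the doorway's base to the horizon. Raising the floor reduces that distance from 165 to 139 cm, so full reliance on this cue would make doorways look about 19% wider and lower the critical width by 16%. Assuming a typical adult threshold near 50 cm, the raised version would give about 42 cm. Familiar objects and cues to the screen's distance may dilute the effect, so a drop of a few centimeters, up to about 8, is reasonable.

Visitors' actual eye heights will differ from the listed values. However, if they use their own eye level as the horizon, heights of 150 and 180 cm give reductions of 17% and 14%. That changes the predicted effect by less than a centimeter either way and leaves its direction intact. The listed heights also never enter a fit made in centimeters, so they cannot alter the choice.

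The tunnel and projection may distort apparent size, but the exhibit will use the same apparatus, making any distortion part of what should be measured. The 25–110 cm range brackets both expected adult thresholds, pairing removes most body-size variation, and counterbalancing handles practice. Even if individual differences have a standard deviation as large as 10 cm, 240 visitors give a standard error of about 0.65 cm, enough to resolve a 2 cm shift.

None of these risks is likely to reverse a worthwhile difference, so the study can run as planned. Each visitor's raised-floor threshold is subtracted from the original-floor threshold, and the mean difference is reported with its confidence interval. The exhibit should use the version with the lower critical width, most likely the raised floor.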